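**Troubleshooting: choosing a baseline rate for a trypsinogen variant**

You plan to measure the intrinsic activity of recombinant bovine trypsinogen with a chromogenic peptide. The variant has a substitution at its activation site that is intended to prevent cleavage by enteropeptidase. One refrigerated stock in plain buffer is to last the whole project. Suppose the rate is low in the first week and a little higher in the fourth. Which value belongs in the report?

A zymogen preparation's rate is the sum of the precursor's own activity and that of any active enzyme present. Because the precursor is so weak, a minute amount of active enzyme can account for most of the colour. Neither picking one reading nor averaging the two separates these contributions.

A gain during storage is known for human single-chain urokinase refolded from *E. coli*. At a few micromolar without inhibitor, its activity climbs about tenfold during a month at 4 °C. Even its K158E mutant, which resists the usual activator, reads slightly higher. It isn't established that this carries over to comparable mutants of other zymogens, so test your trypsinogen directly.

1. Assay a new batch as soon as it is purified, free of inhibitor, in several independent runs.
2. Include a blank and an active enzyme standard each time. For this protein, the standard is trypsin.
3. Store the batch in your usual way for your usual period.
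4. Repeat the runs at the same protein concentration, again without inhibitor.
5. For every run, calculate (sample rate − blank rate) ÷ (standard rate − blank rate).
6. Compare the two ages. If the increase is larger than the variation between runs, storage is adding to your measurement.

For the intrinsic measurement itself, give the variant the same care as wild type. A workable urokinase routine is to store the protein with 10 mM benzamidine, remove this reversible inhibitor by size exclusion just before use, and assay without delay. Removal matters because residual benzamidine slows the reaction. You can try this with trypsinogen, using the comparison above to judge whether it protects your stock.

Do not count on the column to clear activated enzyme of nearly the same mass as its precursor. Report the rate obtained directly after inhibitor removal, and state that the variant's own activity is no greater than this.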